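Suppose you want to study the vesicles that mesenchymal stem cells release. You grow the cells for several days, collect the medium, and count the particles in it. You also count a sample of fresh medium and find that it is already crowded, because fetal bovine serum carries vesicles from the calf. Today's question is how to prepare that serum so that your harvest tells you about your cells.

You have two aims, which are to remove particles and to keep feeding the culture. A 100 kDa ultrafilter achieves the first very well. However, only a little over a tenth of the protein gets through, and about half the activity of the growth factor TGFβ is lost. Cells can divide more slowly and give you fewer vesicles. Even at 10% serum, growth and immunomodulation can suffer while viability and surface markers remain normal.

Begin with polyethylene glycol, or PEG. Expect similar particle removal with about four times the protein left over.

First, make sterile PEG 6000 at 50% weight per volume. Second, mix it into serum to reach 10%. For a target percentage c, the stock volume is the serum volume times c/(50 − c), so 100 mL takes 25 mL. Third, leave it overnight at 4°C. Fourth, centrifuge at 1,500 × g for half an hour. Fifth, keep the supernatant, sterile-filter it, and add it to medium at 5%. Your cells now receive the equivalent of 4% original serum and at most 0.5% PEG.

For every lot, divide percent particles removed by percent protein lost, allowing for dilution. Expect around two. If depletion falls short, explore 10–16% PEG and take the lowest that works, because protein precipitates too.

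Now comes the check that matters most. Count cells against matched untreated serum for your whole collection period. Support for this recipe is limited to one laboratory, one cell type and 5% supplementation.

Then process conditioned and cell-free media identically. The ratio of their particle counts indicates purity, and the difference estimates yield, though lipoproteins and aggregates get counted too. Residual PEG has untested effects on vesicles, so include cell-free and PEG-only controls in functional assays.

If you cannot accept PEG, dilute serum to 25% and ultracentrifuge at 120,000 × g for 18 hours. That can preserve growth, at the price of more bovine background.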